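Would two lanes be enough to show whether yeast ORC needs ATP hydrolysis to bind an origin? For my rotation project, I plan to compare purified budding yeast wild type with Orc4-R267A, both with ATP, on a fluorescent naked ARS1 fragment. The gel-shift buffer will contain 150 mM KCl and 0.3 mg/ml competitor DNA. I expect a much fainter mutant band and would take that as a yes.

You should get that faint band, but your conclusion would be wrong. R267A also abolishes ATP's stimulation of binding, which is about sevenfold for wild type. Suppress hydrolysis by giving wild type ATPγS, and it binds about as well as with ATP.

Run subsaturating wild type with ATP, ATPγS and no nucleotide, adding 0.25 U of apyrase to the last before ORC. Include a Walker A mutant for ATP-independent binding and a disrupted-site probe for specificity.

Using the single-ORC band, compute shifted/(shifted + free) and normalise to the wild-type ATP lane on that gel. Divide binding with nucleotide by binding without it. A value near one means stimulation is absent. For long incubations, measure ATPγS turnover, and try shortening them if it is substantial.

Don't carry the same reasoning into reactions with Cdc6 or Mcm2–7, since ATPγS also inhibits their hydrolysis and cannot isolate ORC's role there. For your figure, replace the mutant lane with wild type plus ATPγS.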